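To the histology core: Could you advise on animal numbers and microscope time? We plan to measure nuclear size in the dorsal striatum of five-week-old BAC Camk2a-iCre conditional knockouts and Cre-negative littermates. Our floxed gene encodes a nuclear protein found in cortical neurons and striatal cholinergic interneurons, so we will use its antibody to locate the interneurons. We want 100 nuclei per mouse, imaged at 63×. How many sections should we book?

Before we quote, notice that you would be finding cells by the product of the gene being deleted. That works only if the driver never acts in them. Descriptions of drivers tend to overlook uncommon cell types, whose recombination disappears in the crowd, and adult staining cannot reveal an earlier burst of recombinase that has already cut the DNA.

In your knockouts, every interneuron that loses the protein would become invisible. You would run short of nuclei, and extra sections would only collect more cells that still have it. Their size could wrongly be reported as typical of the whole population.

With this line, you should expect that problem. Despite its reputation as a projection neuron driver, BAC Camk2a-iCre recombines in about 80% of striatal cholinergic interneurons. An efficiently deleted gene will leave 80–90% fewer positive nuclei even with the cells alive, so your method would need five to ten times as much knockout tissue.

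Please locate the cells with choline acetyltransferase (ChAT), outline nuclei with DAPI, and score your protein in a third channel. Send matched pilot sections from both genotypes so that we can count ChAT-positive and protein-positive cells separately. Then divide 100 by the number of measurable ChAT-positive cells per section to set the booking, and use the variation between pilot mice to choose animal numbers.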